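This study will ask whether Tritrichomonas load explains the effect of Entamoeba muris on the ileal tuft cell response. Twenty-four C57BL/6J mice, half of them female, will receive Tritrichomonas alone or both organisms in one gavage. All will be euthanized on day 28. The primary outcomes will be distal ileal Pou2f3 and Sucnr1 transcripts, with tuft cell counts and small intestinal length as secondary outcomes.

The customary approach compares fecal Tritrichomonas copies between groups, but this misses the reduction that co-infection produces in the cecum. Tuft transcripts track cecal copies and show no clear relationship with fecal copies. E. muris probably weakens the response chiefly by reducing burden. Diminished ileal succinate delivery or partial tuft cell suppression may contribute.

We will collect cecal contents, feces and distal ileum from each animal. DNA from about 150 mg of contents or feces will undergo 18S qPCR against purified amplicon diluted from 10⁷ copies to one, and results will be reported as copies. Neither cecal succinate, which follows burden weakly, nor ileal qPCR, which often fails, will replace this measurement.

Each transcript will be plotted against cecal and fecal copies separately, then modeled on cecal burden, group and sex. Tuft cell counts and gut length will be measured directly and analyzed by sex, because cecal burden does not clearly predict them.

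We will treat a common line as consistent with a burden explanation, and pursue an additional mechanism if the groups separate at comparable cecal burdens.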